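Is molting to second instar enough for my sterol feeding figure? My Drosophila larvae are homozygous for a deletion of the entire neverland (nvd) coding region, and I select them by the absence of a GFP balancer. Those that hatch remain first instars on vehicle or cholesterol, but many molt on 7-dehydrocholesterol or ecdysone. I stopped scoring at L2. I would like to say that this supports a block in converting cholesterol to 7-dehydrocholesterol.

Yes, that reading is sound. Compare the fraction reaching L2 on each supplement with the fraction on vehicle, treat vials as your replicates, and report the differences with confidence intervals.

A single molt becomes misleading when the pathway is weakened but still working, as often happens with RNAi. Extra substrate can then raise hormone output enough to produce small second instars wherever the weakness lies. In that situation you would need to score L3 and measure each precursor against ecdysone.

Your larvae, however, lack the whole coding region. They cannot make any Nvd enzyme for additional cholesterol to drive, so a supplement should help only if it enters the pathway beyond the missing reaction. Failure on cholesterol together with molting on 7-dehydrocholesterol is what that predicts, and ecdysone confirms that the animals can respond to hormone.

Go ahead with the figure. Describe the result as rescue of the first molt, since that is what you measured, and state how you identified the homozygotes.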